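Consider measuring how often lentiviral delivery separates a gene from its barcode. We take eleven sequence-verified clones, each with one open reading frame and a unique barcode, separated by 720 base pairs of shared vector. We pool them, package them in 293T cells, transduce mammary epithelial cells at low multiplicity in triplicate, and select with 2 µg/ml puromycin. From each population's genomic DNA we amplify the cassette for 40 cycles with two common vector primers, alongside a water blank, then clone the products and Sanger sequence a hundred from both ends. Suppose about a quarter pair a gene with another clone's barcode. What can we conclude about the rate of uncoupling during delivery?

A lentiviral particle carries two RNA genomes, and reverse transcriptase switches between them as it copies. When we package a pool, those genomes often come from different clones, so a switch within the 720 shared base pairs can join one gene to another's barcode. PCR can make the same product. A strand left unfinished in the shared region can anneal to another clone's template and be extended in a later cycle. This becomes most likely late in the reaction, when products are abundant and primers and polymerase are limiting.

We therefore have to ask whether PCR could supply a meaningful part of our quarter. With eleven templates, a long identical stretch and 40 cycles, which will probably carry the reaction into plateau, it could. As a rough estimate, such reactions yield anywhere from a few percent to tens of percent chimeras. Reverse transcription could also plausibly explain most of the mismatches, so the size of the result does not identify its source. The water blank detects only contamination, the triplicates share the same PCR bias, and sequencing from both ends reads either kind of chimera equally well.

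We can conclude only that delivery, amplification and cloning together uncouple about 25 percent of the molecules, with a sampling uncertainty of roughly nine percentage points for a hundred sequences. That makes it an approximate upper limit on uncoupling during delivery.

To separate the contributions, we should package and transduce each clone individually, mix the resulting genomic DNAs, and amplify and clone that mixture with the same input and cycling. Mismatches in this control must have arisen after delivery, so the excess in the pooled infection estimates the viral contribution. Fewer cycles and longer extensions in both arms would lower the background. Until we have that comparison, we cannot report a quarter as the delivery rate.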